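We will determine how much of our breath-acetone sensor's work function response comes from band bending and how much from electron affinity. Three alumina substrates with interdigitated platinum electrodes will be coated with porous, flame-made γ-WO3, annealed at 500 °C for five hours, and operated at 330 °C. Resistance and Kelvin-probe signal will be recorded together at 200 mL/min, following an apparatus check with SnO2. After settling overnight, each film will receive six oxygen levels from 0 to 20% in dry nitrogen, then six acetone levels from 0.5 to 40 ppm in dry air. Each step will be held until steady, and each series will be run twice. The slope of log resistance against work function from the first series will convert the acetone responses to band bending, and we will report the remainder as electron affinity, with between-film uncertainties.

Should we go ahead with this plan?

The weak point is the oxygen series, which calibrates band bending only if oxygen leaves both the electron affinity and the bulk Fermi level alone. On WO3 at 330 °C, I doubt that it does. Moving toward pure nitrogen can remove lattice oxygen, changing the surface dipole and therefore the electron affinity. In fine flame-made grains, the vacancies may also dope the interior. Both effects would be folded into your slope. Since acetone probably reacts by removing lattice oxygen too, you could subtract away a real affinity change and conclude that the response is almost entirely band bending.

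Steady, repeatable steps would not expose this, because reversible reduction would recur in all three films and could still give a straight line. The SnO2 check tests the apparatus but cannot validate the assumption for WO3.

The other components worry me less. Platinum can burn some acetone, but that mainly shifts the effective dose, and you record both signals together. Water from that combustion may hydroxylate the surface despite the dry feed, though the resulting dipoles are a legitimate part of the response. Alumina should conduct too little to shunt the film.

There is a physical check on the slope. At 330 °C, kT is 52 meV, so an e-fold resistance change corresponds to about 52 meV of band bending under depletion, and roughly twice that under accumulation. An oxygen result outside that range would signal trouble, although one inside it would not prove constant affinity.

I would run the measurements, but drop the oxygen slope as the conversion factor. Convert the acetone resistance changes using both the kT and 2kT limits, and report the remainder as a range, stating that it represents electron affinity only if bulk doping stays fixed. If that range includes zero, report the affinity contribution as unresolved, however closely the films agree.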